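In hybridization capture of Brugia malayi transcripts from mosquito tissue with Agilent SureSelect coding-sequence baits, total RNA libraries carry through abundant rRNA. Only about a fifth to a third of nematode-mapped reads are coding, versus nearly half with poly(A) selection first. Capturing straight from total RNA therefore takes roughly two to six times more sequencing for equal coding counts, and can miss weakly expressed genes. The penalty may grow as the target gets scarcer, though larval stage or time since feeding could also explain that pattern.

The waste comes largely from multimapping reads that align to rRNA. Why this rRNA survives capture is unknown, and whether screening baits against rRNA helps is not established. Poly(A) selection nearly eliminates it.

Total RNA remains right for bacteria. Wolbachia capture gives about 90% coding reads even when the bacterium is extremely scarce, but that success does not predict how a eukaryote in the same material will behave. Total RNA is also right for transcripts without poly(A) tails, and it suffices for relative expression of well-covered B. malayi genes.

Results differ between labs, so check your own material before committing, whichever eukaryote or bait panel you use. Shallowly sequence a total RNA capture of your lowest-burden sample and map it to host and targets together. Keep multimappers, since discarding them hides repeated rRNA loci, and exclude genes overlapping rRNA from coding counts. If coding reads are sufficient at an affordable depth, keep total RNA. If rRNA crowds them out, compare a poly(A)-selected aliquot and switch if it does better. If both do poorly, examine target abundance, baits and annotation.

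Calculate required reads as desired coding counts / (target-mapped fraction × coding fraction). Until you have pilot values, borrow the closest coding fraction: 0.9 for Wolbachia, about 0.5 for poly(A)-selected B. malayi or Aspergillus fumigatus, and 0.2-0.3 for B. malayi from total RNA. Subsample the final reads to confirm that gene detection levels off.

Plan to split your RNA before making libraries, keeping total RNA for bacterial capture. For the nematode, one workable recipe starts poly(A) selection with 1,000 ng of RNA and hybridizes 200 ng of library at 65 °C for 24 hours. Select poly(A) RNA before capture by default for B. malayi in mosquitoes, and for other eukaryotes whose pilot shows the same benefit.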